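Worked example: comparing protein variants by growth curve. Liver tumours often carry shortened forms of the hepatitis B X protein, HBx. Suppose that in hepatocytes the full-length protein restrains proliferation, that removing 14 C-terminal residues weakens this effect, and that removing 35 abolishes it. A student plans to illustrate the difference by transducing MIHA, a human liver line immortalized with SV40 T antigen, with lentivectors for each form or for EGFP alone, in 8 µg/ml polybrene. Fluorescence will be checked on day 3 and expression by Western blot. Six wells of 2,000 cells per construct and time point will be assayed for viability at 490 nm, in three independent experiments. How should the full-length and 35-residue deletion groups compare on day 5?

The 35-residue deletion group should give the higher absorbance on day 5, close to the EGFP control, while the full-length group should read lower. The 14-residue deletion should fall between them.

Absorbance at 490 nm tracks the number of metabolically active cells, provided the wells remain within the assay's linear range. All groups start with 2,000 cells, so slower division under full-length HBx compounds into a widening gap. As a rough illustration, three doublings instead of four would give 16,000 cells against 32,000.

Might MIHA respond differently from normal hepatocytes? T antigen inhibits p53 and Rb, which could soften a growth restraint. To erase it, however, HBx would have to act almost entirely through those pathways, whereas it also affects mitochondria, calcium signalling and transcription more broadly. Every group shares this background, so it is more likely to influence the size of the gap than its direction. The expected order on day 5 is EGFP ≈ 35-residue deletion > 14-residue deletion > full-length HBx.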